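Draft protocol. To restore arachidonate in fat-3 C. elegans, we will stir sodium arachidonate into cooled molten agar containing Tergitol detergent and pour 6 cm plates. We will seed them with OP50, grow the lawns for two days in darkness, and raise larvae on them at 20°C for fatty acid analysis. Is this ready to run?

Comments. An externally supplied compound can seem useless when a barrier keeps it from its destination. Fungal walls merely soaked in a signal-boosting radical can gain no magnetic resonance signal, probably because it cannot get among their polymers. In worms, free arachidonic acid mixed into food just before seeding can fail where the methyl ester rescues, presumably through poorer entry, and the salt probably shares that weakness.

Such a failure needs an ineffective route inward. Here, however, the bacteria grow on salt and detergent, incorporating the lipid before they are eaten. That is an established delivery method, so go ahead.

1. Pour the plates with the sodium salt as drafted.
2. Include the usual detergent-only controls.
3. Grow the lawns, add larvae and analyse washed adults.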